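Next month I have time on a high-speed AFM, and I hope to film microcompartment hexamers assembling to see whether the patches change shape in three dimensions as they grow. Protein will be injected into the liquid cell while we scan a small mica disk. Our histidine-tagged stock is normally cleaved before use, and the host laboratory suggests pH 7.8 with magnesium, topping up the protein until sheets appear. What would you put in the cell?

Inject the uncleaved protein into MES at pH 6.5, leaving out magnesium. The partly protonated tag binds negative mica, and its linker should give growing patches freedom to curve. Cleaved hexamers may never settle, and driving them down with magnesium and repeated additions can produce a movie of flattened sheets. Faster scanning cannot recover curvature that adhesion has suppressed.

Add protein in small increments to keep patches apart, and try pH 6.0 if none attach. Measure profiles frame by frame against bare mica, checking that the layer stands slightly taller than the protein itself.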